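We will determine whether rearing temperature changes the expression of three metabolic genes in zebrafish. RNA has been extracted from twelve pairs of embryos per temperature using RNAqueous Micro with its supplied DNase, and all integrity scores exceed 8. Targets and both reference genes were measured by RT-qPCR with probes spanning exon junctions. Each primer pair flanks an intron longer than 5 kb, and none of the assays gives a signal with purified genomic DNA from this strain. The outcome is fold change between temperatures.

We will normalize to the reference genes, compare ΔCq between temperatures, and report 2^(−ΔΔCq) with confidence intervals, retaining routine negative controls. RNAqueous Micro can leave genomic DNA even after repeated digestion, which inflates expression when an assay can detect that DNA. In that case we would favor the RNeasy Plus Micro gDNA Eliminator column and test for a multicopy repeat without reverse transcription. Here every assay requires a spliced template and is blank on genomic DNA, so residue cannot contribute signal. The existing measurements will be analyzed without further extraction or digestion.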